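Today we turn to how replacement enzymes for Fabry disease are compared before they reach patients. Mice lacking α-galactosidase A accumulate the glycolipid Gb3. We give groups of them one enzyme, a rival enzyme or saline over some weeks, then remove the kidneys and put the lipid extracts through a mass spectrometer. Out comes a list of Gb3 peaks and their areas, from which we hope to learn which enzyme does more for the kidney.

Those peaks arise because one sugar headgroup sits on many different ceramides. They vary in length, in unsaturation and, in mouse kidney, in carrying zero, one or two extra hydroxyls. That last difference matters most, because treatment lowers the first class and leaves the other two almost untouched.

Imagine 100 units, of which 50 are resistant. One enzyme leaves 2 responsive units and its rival leaves 8. Add everything together and you see 52 against 58, which conceals a fourfold difference.

So acquire all three classes, and assign species by structure before looking at group results. Correct for internal standard and protein, then add up each class within each mouse. Your primary result is the ratio of geometric means for non-hydroxylated Gb3, with its confidence interval. Beside it, show the percentage of saline remaining for every class and the total, because the hydroxylated lipid is still there.

The evidence is slim and confined to short treatment of male mice. Confirm the pattern against your own controls, especially before applying it to females or people.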